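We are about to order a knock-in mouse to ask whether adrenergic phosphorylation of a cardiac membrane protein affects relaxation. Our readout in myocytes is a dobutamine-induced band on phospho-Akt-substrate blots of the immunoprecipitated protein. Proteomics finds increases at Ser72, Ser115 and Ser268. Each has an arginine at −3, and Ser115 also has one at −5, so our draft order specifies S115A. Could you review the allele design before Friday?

Hold the order until you have tested a triple mutant in cells. The antibody can detect basic sites lacking the −5 arginine, so S115A will probably retain the induced band. A mouse with normal relaxation would then leave your question unanswered, because two responsive sites would remain.

Check the proteomics for uncovered basic sites. Express wild type, each single mutant and the combinations, with and without dobutamine. Normalize phospho-signal to recovered protein, then divide each mutant's stimulated-minus-basal value by that of wild type. This pilot matters because the precedent is slim and cannot predict each site's share.

Base the allele on a combination that removes the responsive sites, reduces induction to background and preserves expression, trafficking and basal function. It will test those sites collectively, and individual add-backs can separate them later.

Meanwhile, verify the sites on native cardiac protein with mutant-validated, site-specific antibodies. Use PKA and Akt inhibitors, with known substrates as controls, before describing the mouse as a model of either pathway.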